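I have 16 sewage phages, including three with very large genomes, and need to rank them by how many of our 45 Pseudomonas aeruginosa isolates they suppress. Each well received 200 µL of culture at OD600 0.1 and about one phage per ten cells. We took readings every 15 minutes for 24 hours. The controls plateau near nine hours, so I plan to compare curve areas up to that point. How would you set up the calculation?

Use all 24 hours. Certain phages, including some jumbo phages, start clearing cultures only once the controls have plateaued, so a nine-hour cutoff could put your broadest candidate last. For each pair, divide the infected well's 0–24 hour area by that of the same isolate without phage. Call ratios under 0.8 susceptible, after checking that this lies outside control variation, and rank phages by their number of susceptible isolates. List speed separately, as the first time the running area ratio goes under 0.8. Genome size alone does not establish late lysis, so look at the curves.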